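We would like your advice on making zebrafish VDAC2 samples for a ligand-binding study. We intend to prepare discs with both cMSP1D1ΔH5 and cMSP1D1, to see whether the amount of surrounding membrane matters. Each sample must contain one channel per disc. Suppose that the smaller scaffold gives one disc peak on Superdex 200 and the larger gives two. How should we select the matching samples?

The customary choice would be the later cMSP1D1 peak, especially if it lines up with the peak from the smaller scaffold. The flaw is that neither lateness nor alignment tells you the channel number. With human VDAC1 in DMPC/DMPG, those two peaks do roughly line up, yet the cMSP1D1ΔH5 discs mostly have one channel and the cMSP1D1 discs have two. The one-channel cMSP1D1 discs come out earlier. This pattern has not been established for zebrafish VDAC2, so begin by determining occupancy.

Treat your three peaks as three independent samples. Clear them of empty discs, for example through a tag on the channel, and measure channel and scaffold by SDS-PAGE against standards of each. Dividing the moles of channel by half the moles of scaffold gives a preliminary number of channels per disc.

To settle the assignments, image all three by single-particle cryo-EM, aiming for roughly 7 Å so that you can count barrels. Then run the binding comparison with the sample from each scaffold that shows a single barrel.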